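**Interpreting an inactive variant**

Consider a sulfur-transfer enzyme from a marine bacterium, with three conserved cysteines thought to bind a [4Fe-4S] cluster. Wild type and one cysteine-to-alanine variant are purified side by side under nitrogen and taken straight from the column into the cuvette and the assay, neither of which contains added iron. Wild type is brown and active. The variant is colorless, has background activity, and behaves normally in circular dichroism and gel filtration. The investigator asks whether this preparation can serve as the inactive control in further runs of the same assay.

It can, and the ordinary interpretation applies. The substitution has left a folded protein with no detectable cluster or activity.

Single cysteine variants can mislead when they are chemically reconstituted before measurement. Excess iron and sulfide under anaerobic conditions may refill a weakened site, restoring nearly normal absorbance and much of the activity. Such experiments call for spectra before and after reconstitution, along with double and triple substitutions.

Here the proteins go directly from the column to the measurement without added iron. No step could have refilled the site, and the variant has been shown to be inactive in exactly the state in which it will be used.

The investigator should therefore run equal amounts of wild type and variant, include a blank without enzyme, and measure replicate rates within the linear range. Additional variants are unnecessary for this purpose. The report can state that the cysteine is needed for cluster retention and activity in the enzyme as isolated, which is consistent with its being a ligand.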